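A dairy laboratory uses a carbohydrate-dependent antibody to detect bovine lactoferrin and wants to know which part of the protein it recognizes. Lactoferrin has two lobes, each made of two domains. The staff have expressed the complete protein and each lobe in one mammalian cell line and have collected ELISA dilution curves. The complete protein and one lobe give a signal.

A signal requires a suitable glycan in an accessible position. Moving a construct's ends could change either property within one host, although neither mechanism is established. It follows that a silent lobe cannot exclude its domains, so test all four. By the same logic, a reactive domain may display a sugar that is irrelevant in complete lactoferrin. Hence, mutate each of its glycosylation sites, complex-type ones included, and compute R = mutant curve area / wild-type curve area. An R well below one nominates a site. Accept it only when removing the nominated sites, individually or jointly, also weakens binding to complete lactoferrin.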